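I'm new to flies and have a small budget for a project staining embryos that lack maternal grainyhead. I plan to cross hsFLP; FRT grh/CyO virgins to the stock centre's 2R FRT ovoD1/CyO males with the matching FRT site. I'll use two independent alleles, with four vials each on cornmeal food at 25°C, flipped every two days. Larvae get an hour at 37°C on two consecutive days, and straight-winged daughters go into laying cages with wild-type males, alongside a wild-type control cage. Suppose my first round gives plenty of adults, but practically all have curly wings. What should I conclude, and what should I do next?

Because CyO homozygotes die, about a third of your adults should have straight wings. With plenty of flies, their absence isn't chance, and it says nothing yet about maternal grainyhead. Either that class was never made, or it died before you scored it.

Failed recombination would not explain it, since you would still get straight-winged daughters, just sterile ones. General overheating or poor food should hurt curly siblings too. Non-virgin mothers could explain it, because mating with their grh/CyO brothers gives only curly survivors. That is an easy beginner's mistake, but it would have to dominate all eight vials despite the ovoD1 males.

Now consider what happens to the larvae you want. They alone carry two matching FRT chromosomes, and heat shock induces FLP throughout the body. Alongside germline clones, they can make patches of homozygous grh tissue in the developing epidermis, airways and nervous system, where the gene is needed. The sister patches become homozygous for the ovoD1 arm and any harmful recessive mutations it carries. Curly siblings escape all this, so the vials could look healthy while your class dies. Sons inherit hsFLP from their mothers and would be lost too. Before adjusting the heat, though, ask whether these flies would live with no clones at all. The scheme assumes that the ovoD1 chromosome supplies working grh, and failure over two independent alleles is also what you would see if it did not. Logic cannot choose between these explanations. The experimental evidence, though there is little of it, indicates that the usual 2R ovoD1 chromosome is lethal over grh, probably because its transgene damages the gene. One unshocked flip per allele will check this in your hands, as straight wings should be missing there too.

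Gentler shocks and extra vials would then be wasted, so put your money into a ubi-GFP stock with the same FRT on 2R. Use those males in your original cross, keep the heat shocks, and mate the straight-winged virgin daughters to wild-type males. Sort their embryos under fluorescence before fixation and stain the few without GFP, which come from germline clones lacking grainyhead.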